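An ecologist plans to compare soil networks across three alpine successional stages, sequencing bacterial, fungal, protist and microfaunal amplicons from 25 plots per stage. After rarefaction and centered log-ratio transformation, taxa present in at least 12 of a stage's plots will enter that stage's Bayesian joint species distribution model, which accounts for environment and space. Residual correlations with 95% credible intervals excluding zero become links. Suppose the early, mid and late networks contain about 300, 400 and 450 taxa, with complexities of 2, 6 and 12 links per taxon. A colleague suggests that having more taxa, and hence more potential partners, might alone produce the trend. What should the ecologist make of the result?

The obvious reading is that soil taxa become more densely associated as succession proceeds. The colleague's point could undo that, because if every pair has a fixed chance of being linked, links per taxon rise in proportion to the number of potential partners.

However, going from 300 to 450 taxa increases potential partners only 1.5-fold. Starting from 2 links per taxon, size alone predicts about 2.7 in the middle stage and 3 in the late stage, far short of 6 and 12. Connectance, the fraction of possible pairs that are linked, shows the same thing. The networks have about 600, 2,400 and 5,400 links among roughly 45,000, 80,000 and 101,000 pairs, giving 1.3%, 3.0% and 5.3%. Each stage also has 25 plots, so sampling effort is equal.

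The original reading holds. Residual associations are about four times as dense in late succession after allowing for taxon number, and the ecologist should report the rise in complexity with connectance alongside it.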